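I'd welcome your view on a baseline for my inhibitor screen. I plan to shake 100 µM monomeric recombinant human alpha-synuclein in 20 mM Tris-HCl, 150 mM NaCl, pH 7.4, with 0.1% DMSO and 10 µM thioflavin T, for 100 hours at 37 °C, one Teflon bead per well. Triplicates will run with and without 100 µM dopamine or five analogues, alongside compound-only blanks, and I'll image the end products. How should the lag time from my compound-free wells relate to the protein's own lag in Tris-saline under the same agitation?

I'll follow the protein from monomer to signal. It starts in solution, where the first extra thing it meets is DMSO. That solvent can alter alpha-synuclein's conformation and aggregation, but generally at percent levels. Here, 0.1% is about 14 mM, or one molecule per 4,000 waters. To shift the lag appreciably, it would have to bind fairly specifically or change solvent quality or surface tension, and I expect very little of any of these at that concentration.

Next, some monomer adsorbs to the Teflon, the well wall and the air-water interface. Nuclei form at those surfaces, and the bead breaks young fibrils into new growing ends. These processes largely set the lag, but they also operate in plain Tris-saline with the same bead, plate, volume and shaking. Some protein stays behind as monomer or oligomer, and trace DMSO should hardly change that share.

Finally, fibrils bind thioflavin T and become visible. The dye can nudge aggregation, but at 10 µM, one per ten monomers, any effect should be small beside the usual scatter between wells. It may become limiting as fibrils accumulate, but it is plentiful when the first ones appear. It largely misses early oligomers, so my number means time to detectable fibrils. Dopamine oxidation products could quench that signal in ways compound-only blanks miss, which makes your imaging useful, but they are absent from the baseline wells.

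I therefore expect your compound-free lag to be essentially the same as the protein's own lag in Tris-saline under the same agitation, within normal well-to-well variation. With DMSO matched at 0.1% throughout, those wells are the right baseline for the screen.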